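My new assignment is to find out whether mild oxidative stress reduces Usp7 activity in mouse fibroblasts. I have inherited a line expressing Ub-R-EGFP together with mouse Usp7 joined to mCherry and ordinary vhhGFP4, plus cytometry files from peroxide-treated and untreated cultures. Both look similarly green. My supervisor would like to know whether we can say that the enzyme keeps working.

I can't say that yet. This nanobody binds so tightly that an inactivated fusion could keep the reporter almost equally stable, and a nanobody-only sample would miss much of that effect.

I'll rebuild with vhhGFP4 R35Q, which should retain recruitment while making brightness require catalysis. Because the approach comes from truncated enzymes in human cells, I'll compare active, dead and enzyme-free versions in our fibroblasts at matching mCherry, then check a validated inhibitor. Only when losing catalysis clearly dims the cells will I repeat the peroxide treatment.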